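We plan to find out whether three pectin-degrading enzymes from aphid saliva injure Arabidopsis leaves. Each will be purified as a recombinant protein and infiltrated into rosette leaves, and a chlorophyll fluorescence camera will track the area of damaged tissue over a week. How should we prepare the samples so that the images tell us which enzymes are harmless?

Start from a known case: a nematode pectate lyase macerates *Nicotiana benthamiana* within hours at pH 3.8, yet barely marks it in phosphate-buffered saline (PBS). A damage image therefore records an enzyme and its buffer together. It follows that a healthy leaf in PBS cannot establish harmlessness, although whether aphid enzymes are similarly affected needs checking. Measure each enzyme's activity on polygalacturonic acid from about pH 4 to 10. Dialyze it into phosphate-free buffer near its peak. Because buffers can injure tissue themselves, image each enzyme beside its buffer alone, and judge injury by the difference.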